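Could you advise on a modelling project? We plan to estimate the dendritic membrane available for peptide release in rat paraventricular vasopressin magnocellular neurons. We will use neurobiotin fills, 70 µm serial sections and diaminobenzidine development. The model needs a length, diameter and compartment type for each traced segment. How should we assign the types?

Your estimate is a sum over a category, so it depends on how things get admitted to that category. The tempting shortcut is to identify one exception and accept everything left over. If there are really several exceptions, the rest silently enlarge the sum.

Here the shortcut would be to find one axon and call the remainder dendrite. These cells can have two to four axon-like processes leaving the soma or proximal dendrites, so you could overestimate the dendritic surface. The evidence is limited and mostly from light microscopy, so judge each cell individually.

Assign types only after tracing each process completely. Main axons are beaded and arc laterally past the fornix toward the median eminence, and there may be two. Their branches are collaterals. Other independent processes are axon-like if they contain vesicular glutamate transporter 2 (image this before diaminobenzidine), run far without tapering, or branch extensively into thin beaded strings. Look beyond any myelinated tract where a fiber seems to stop, since label can resume. Leave short beaded offshoots of dendrites unclassified, total each class separately, and run the model with and without those offshoots.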